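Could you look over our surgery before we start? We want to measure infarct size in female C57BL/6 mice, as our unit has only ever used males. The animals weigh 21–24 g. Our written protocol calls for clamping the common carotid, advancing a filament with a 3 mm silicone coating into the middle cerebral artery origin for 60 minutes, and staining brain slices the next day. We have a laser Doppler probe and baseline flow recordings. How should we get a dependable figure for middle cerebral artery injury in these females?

Take the clamp out of your protocol. Roughly half of C57BL/6 mice lack the connection from the basilar artery to the posterior cerebral artery (PCA), so their PCA relies on the carotid. Even an hour's clamping can add hippocampal and thalamic infarcts, approximately doubling the lesion in affected animals.

Two other changes must accompany this. Your long coating could cover the PCA's origin, so order filaments with a 1.5 mm coating, 0.23 mm in diameter for mice of 20–26 g. You also need to tie the pterygopalatine artery, whose collateral flow would otherwise leave ischemia shallow and uneven.

With the mouse anesthetized, proceed as follows.

1. Loop a suture around the hyoid tip at the stylohyoid attachment and draw it gently rostrally.
2. Ligate and cut the occipital artery. Move the posterior digastric belly laterally to see the pterygopalatine artery and avoid nearby nerves.
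3. Tie the external carotid twice distally and cut between the ties.
4. Put a releasable tie on the pterygopalatine artery.
5. Tension sutures on the external carotid stump to control bleeding, and introduce the filament there.
6. Advance until the Doppler signal falls sharply, then secure the filament at the stump. Both the common and internal carotids stay free of ties and clips.
7. At 60 minutes, remove the filament, close the stump, and undo the pterygopalatine tie.

If flow falls by 80% or less, recheck the filament position and the tie. At 24 hours, report edema-corrected infarct percentage as 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume.

Support for this approach is limited to young males, and results differ between laboratories, so pilot it in your females. Examine posterior slices, because your probe cannot exclude PCA ischemia. If the hippocampus or thalamus is infarcted, check coating length and carotid patency. Use the pilot's spread to choose group sizes.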